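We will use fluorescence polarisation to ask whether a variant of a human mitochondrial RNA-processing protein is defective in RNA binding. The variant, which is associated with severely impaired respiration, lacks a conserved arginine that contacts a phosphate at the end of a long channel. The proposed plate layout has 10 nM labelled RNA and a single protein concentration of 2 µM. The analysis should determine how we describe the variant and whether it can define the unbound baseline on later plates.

Working prediction. We will provisionally expect a signal close to wild type. In pulldowns, the isolated UPF1 helicase domain with the R843C substitution can retain most of its recovery despite a strong cellular phenotype. Other contacts in the channel could be compensating, or the assay could be concealing a substantial loss of affinity. Reports on that mutant vary among laboratories, and our protein and instrument are different, so classification will rest on the following steps.

Direct comparison. Wild type and variant will be read on one plate with the same probe, buffer and concentrations. Probe-only wells will define the unbound polarisation. Protein-only wells will supply background intensities, to be subtracted before polarisation is calculated.

Sensitivity. As the label is on the RNA, the relevant quantity is the fraction of RNA bound, [S − sqrt(S² − 4PR)] / (2R). Here P is total protein, R is total RNA sites and S = P + R + Kd. In the proposed layout, dissociation constants of 20 nM and 200 nM give about 99% and 91% occupancy. A single concentration could therefore make proteins that differ tenfold look alike, and we will draw no conclusion about affinity from it.

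Affinity. We will measure Kd for each protein by gel-shift titration, holding the probe well below the expected Kd and varying protein from well below to well above it. Bound fractions will be fitted to the equation above, and the ratio of the two constants will be reported with its confidence interval.

Decision rules. Similar signals above baseline will be described as binding largely retained at 2 µM, whatever the respiratory phenotype, and will not count as a failed plate. An intermediate signal will be described as residual binding. The variant will serve as a non-binding reference only if it matches free probe while wild type gives a clear increase. In every other case, later plates will use probe-only wells as their baseline.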